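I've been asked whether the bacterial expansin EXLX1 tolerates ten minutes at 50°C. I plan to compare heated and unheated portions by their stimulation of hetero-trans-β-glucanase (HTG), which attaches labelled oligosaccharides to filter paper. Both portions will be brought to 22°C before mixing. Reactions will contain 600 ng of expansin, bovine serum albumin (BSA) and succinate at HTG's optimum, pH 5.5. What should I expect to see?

Anyone would ask whether the heat might harm HTG too, but the samples cool before they meet it. The weak point is that I'm reading one protein through another, in a buffer picked to suit only the second. A lively reporter doesn't guarantee a visible response to its partner, and if intact material gives no response, damage has nothing to take away.

So I expect heated, unheated and buffer-only tubes to look much alike. I might call the expansin heat-proof, or the whole stock dead, with no grounds for either.

I couldn't have deduced this from the proteins' separate pH ranges, and it remains unexplained, but EXLX1 barely stimulates HTG at pH 5.5. The effect is moderate at 6 and 6.8, and greatest at 4.5.

I'll start at 4.5 and confirm it by testing unheated expansin against buffer at all four values, choosing the largest reproducible ratio after subtracting inactive-HTG blanks. Then I'll read heated samples against a dose curve of unheated protein. Every tube keeps 0.33 mg/ml BSA, which spares genuine stimulation and guards against cooked expansin scoring merely as extra protein.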